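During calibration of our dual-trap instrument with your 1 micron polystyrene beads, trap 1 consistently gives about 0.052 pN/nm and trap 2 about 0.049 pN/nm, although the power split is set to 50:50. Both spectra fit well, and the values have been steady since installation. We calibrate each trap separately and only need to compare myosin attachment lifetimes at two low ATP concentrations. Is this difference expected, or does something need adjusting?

Yes, a difference of about 6% is normal, and nothing needs adjusting. A 50:50 setting doesn't guarantee identical stiffness, because the two beams differ slightly in transmission, polarization and focus. Good spectral fits and steady values indicate a healthy instrument.

For your lifetime comparison:

- Keep using each trap's own calibration, which already accounts for the difference.
- Use the same laser power, dumbbell pretension, temperature and event detection settings at both ATP concentrations.
- Make both ATP dilutions fresh from one stock, since ATP binding largely sets the lifetime and concentration errors will matter much more.

Alignment only needs another look if the ratio starts drifting beyond your usual bead-to-bead scatter or the spectra stop fitting well.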